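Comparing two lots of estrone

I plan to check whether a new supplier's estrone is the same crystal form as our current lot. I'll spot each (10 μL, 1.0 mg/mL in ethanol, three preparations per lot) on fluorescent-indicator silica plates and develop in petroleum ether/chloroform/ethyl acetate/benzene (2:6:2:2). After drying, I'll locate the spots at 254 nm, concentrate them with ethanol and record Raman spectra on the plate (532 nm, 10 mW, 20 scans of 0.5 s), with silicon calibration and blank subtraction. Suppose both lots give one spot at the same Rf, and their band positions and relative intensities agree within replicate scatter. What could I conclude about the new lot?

Crystal form describes how molecules pack in a solid, so the deciding question is whether that packing survives until the spectrum is recorded. Raman spectroscopy can distinguish estrone polymorphs through their lattice modes and through bands sensitive to hydrogen bonding, such as the carbonyl stretch. Here, however, each lot is first dissolved in ethanol, which destroys its lattice. Different polymorphs give identical solutions and therefore the same Rf. The material finally measured is estrone adsorbed on silica or redeposited as the ethanol evaporates, in a state determined by the plate and the drying conditions. Surviving seed crystals are not a plausible source of memory after complete dissolution and chromatography.

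Contact with silica could also shift some bands relative to those of pure crystalline estrone. That would matter for a library match, but it affects both lots equally and would not disturb this comparison of molecular identity.

The matching results would therefore support the conclusion that both lots contain the same compound, with no additional impurity resolved and detected under these conditions. They would say nothing about the original crystal form, because the same agreement is expected whether the forms are identical or different. To answer that question, the powders should be examined as received, without solvent or hard grinding, by powder X-ray diffraction or by direct Raman spectroscopy of several particles, including the low-frequency region if accessible. Matching diffraction patterns, allowing for intensity differences from preferred orientation, would establish the same predominant form.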